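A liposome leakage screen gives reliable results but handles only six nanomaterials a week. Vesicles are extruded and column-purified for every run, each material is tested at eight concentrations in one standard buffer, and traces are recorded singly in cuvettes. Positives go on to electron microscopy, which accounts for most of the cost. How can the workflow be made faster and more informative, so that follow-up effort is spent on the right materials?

Move the assay into black, low-binding 96-well plates and screen in two stages. First test each material at three tenfold-spaced concentrations in duplicate, using about 25 to 50 µM lipid, then run eight-point curves only on hits. Include blanks, melittin and Triton on every plate, plus particles with lysed vesicles to reveal optical interference. Validate against a few materials already measured in cuvettes.

Make one vesicle batch a week and refrigerate it in the dark, accepting it each day if its size, baseline and Triton response hold. If free dye builds up, a spin column will clean an aliquot.

Spend some of the saved capacity on conditions, since one buffer can mislead. Compare neutral and anionic vesicles, low and physiological salt at matched osmolality, and added protein where relevant. Citrate-stabilised gold, for example, can make phosphocholine vesicles leak in NaCl yet bind with negligible leakage in low salt. A flat saline blank cannot reveal that joint effect, so repeat saline hits with sucrose replacing NaCl before blaming the particles alone. For hits, also test the particle-free supernatant to catch leakage caused by surfactants or ions, and check aggregation by DLS in each medium.

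Rank confirmed hits by potency per unit particle surface area, and group them by kinetics and dependence on conditions. Send only one or two representatives per group for microscopy, along with a negative, and only when an image would settle a specific question, such as wrapping versus rupture. This selection should save the most money, even if you have no plate reader and must use a multicell cuvette changer.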